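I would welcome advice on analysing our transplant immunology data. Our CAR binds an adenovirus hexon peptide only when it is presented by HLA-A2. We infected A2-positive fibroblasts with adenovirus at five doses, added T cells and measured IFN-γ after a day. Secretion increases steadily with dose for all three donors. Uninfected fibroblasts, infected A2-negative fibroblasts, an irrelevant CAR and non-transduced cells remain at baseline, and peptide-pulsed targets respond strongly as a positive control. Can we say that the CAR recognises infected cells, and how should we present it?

A dose curve like this becomes ambiguous when the CAR's antigen is exposed on virus particles, as envelope glycoproteins are. Free virions can then stimulate the T cells, and you have to test them without targets and confirm cell recognition independently. Your receptor, however, needs a processed peptide held in HLA-A2. Adenovirus particles contain hexon, but they have no membrane and display no peptide-HLA complexes. The target has to be assembled by a cell, so the usual interpretation holds and I would proceed with the data you have.

1. Convert the readings to concentrations using each plate's standards. Rerun any saturated samples at a greater dilution, so that the top of the curve is reliable.

2. Average the technical replicates within each donor. Treat donors as your independent replicates, because repeated wells mostly reflect handling variation.

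3. Draw IFN-γ against infection dose with one line per donor. This lets readers see that the trend is shared even when absolute output differs.

4. Put the irrelevant CAR and non-transduced cells on the same axes. They establish that infected fibroblasts do not stimulate T cells lacking your receptor.

5. Show the uninfected and A2-negative targets prominently. Together they demonstrate that the response needs both virus exposure and the presenting molecule, which is your strongest evidence of specificity.

6. Include the peptide-pulsed targets as confirmation that each T cell preparation works. Pulsing often loads far more peptide than natural processing does, so infected targets need not reach the same level.

You can then write that the CAR T cells recognise adenovirus-infected fibroblasts in an HLA-A2-dependent manner, with IFN-γ release increasing with infection dose. Purified-virion wells are unnecessary for this conclusion. If you later want to claim that the fibroblasts are killed, add a standard cytotoxicity assay, but your present experiment answers the question about recognition.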